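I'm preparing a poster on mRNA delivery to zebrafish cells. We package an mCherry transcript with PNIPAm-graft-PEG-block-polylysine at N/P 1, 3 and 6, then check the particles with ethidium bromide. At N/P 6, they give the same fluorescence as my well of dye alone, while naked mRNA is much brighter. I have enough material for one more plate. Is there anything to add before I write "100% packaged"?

Yes, use that plate to find the real baseline. Your polymer can cut ethidium fluorescence by something like a quarter in the absence of nucleic acid. Matching the dye well could therefore mean that a fair amount of RNA is still lighting up over a darker background.

Make all three formulations again, and give each a twin with buffer replacing the mRNA. Polymer concentration, dye, timing and temperature must be the same within each pair. Include naked mRNA with dye and dye alone, then calculate:

100 × (formulation − its twin)/(naked mRNA − dye alone).

Comparing the twins with dye alone also tells you how much quenching you actually have. The quarter is only loosely supported, so it cannot rescue your old readings. If the poster is due first, show a range marked provisional.

Label the axis "relative dye accessibility" and see whether the values flatten out. Even this is approximate, because a twin contains only unbound polymer. To say "packaged", add a gel shift for binding and light scattering for compactness.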